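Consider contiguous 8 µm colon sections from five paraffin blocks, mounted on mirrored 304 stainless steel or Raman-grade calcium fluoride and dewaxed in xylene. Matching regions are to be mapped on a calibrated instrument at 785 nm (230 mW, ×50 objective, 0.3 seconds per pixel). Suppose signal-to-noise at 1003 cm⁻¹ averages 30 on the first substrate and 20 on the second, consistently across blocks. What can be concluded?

Let's follow the light. An 8 µm section is fairly transparent at 785 nm, so the laser reaches the steel, and we should ask whether the steel adds its own spectrum. To matter, it would need a band near 1003 cm⁻¹ or a substantial background. But the bulk metal gives essentially no Raman bands there, and its passive oxide is only nanometres thick. Any broad background would add shot noise and lower the ratio, so it cannot readily explain an improvement.

What the mirror does do is send the laser back through the tissue and return forward-scattered Raman light towards the objective. With calcium fluoride, most of that light escapes. If we are limited by shot noise, going from 20 to 30 needs about 2.25 times as many photons, which is plausible for this geometry.

Could leftover wax be fooling us? Xylene may leave different amounts on the two surfaces, but paraffin's main bands lie near 1063, 1133, 1296 and 1440 cm⁻¹, clear of the phenylalanine peak we are measuring. Contiguous sections and matched regions also keep the tissue itself comparable.

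So we can conclude that mirrored steel gives about 1.5 times the signal-to-noise of calcium fluoride at 1003 cm⁻¹ in these dewaxed colon sections at these settings, most likely through reflection. That is a real practical advantage and supports using steel for this mapping, although the size of the gain may differ for other bands, thicknesses or optics.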